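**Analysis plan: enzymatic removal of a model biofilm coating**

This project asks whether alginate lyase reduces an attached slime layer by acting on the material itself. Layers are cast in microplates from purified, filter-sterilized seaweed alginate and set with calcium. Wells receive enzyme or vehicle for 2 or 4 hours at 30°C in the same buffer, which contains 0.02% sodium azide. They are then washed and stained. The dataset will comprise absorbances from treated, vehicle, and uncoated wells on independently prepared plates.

The natural first choice is to compare enzyme wells directly with vehicle wells, and we will do exactly that. For each plate and time, we will subtract the mean uncoated-well reading and compute percent remaining as 100 × mean enzyme absorbance / mean vehicle absorbance. Plates will serve as the independent replicates, and we will report their mean with a 95% confidence interval.

Such a comparison becomes ambiguous when a layer contains living bacteria, which may respond to treatment by dispersing. Preservative azide cannot exclude that response, since quieting an established biofilm can take around 6% (w/v), with the dose verified by luminescence and reversibility tested by washout.

Our layers are made from sterile, purified polymer and contain no cells that could respond. The azide merely protects the buffer from contamination and is identical in both groups, so no dose titration or recovery arm is needed. An interval lying wholly below 100% will be read as direct removal of the alginate coating by the enzyme preparation.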